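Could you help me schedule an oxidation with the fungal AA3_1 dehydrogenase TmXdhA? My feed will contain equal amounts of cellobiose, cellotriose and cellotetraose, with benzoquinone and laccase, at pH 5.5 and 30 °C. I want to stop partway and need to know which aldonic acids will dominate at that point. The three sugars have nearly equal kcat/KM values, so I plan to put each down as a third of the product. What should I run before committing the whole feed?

Run a small version of the mixed reaction, because equal thirds is the wrong expectation. With these sugars together, TmXdhA oxidizes cellotetraose faster than either cellobiose or cellotriose. Their constants do not reveal this, and separate time courses will not either, since the three are converted at similar speeds alone.

1. Calibrate hydrophilic interaction chromatography with evaporative light scattering detection for all three sugars and their three acids. Resolving six compounds takes work, but the quicker route of taking mass spectrometry peak ratios overestimates conversion.

2. Prepare the mixture in 250 µL of 10 mM ammonium acetate, pH 5.5, with 5 mM of each sugar and 0.2 mM benzoquinone. Add 3.75 mU TmXdhA and 11.25 mU laccase. Benzoquinone accepts the electrons, and laccase regenerates it.

3. Alongside it, prepare each sugar alone at 5 mM in the same volume and medium, with 1.25 mU TmXdhA and 3.75 mU laccase. These tubes show what changes when the sugars share an enzyme.

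4. Incubate all four reactions in triplicate at 30 °C and 400 rpm, sampling at 1, 3, 7 and 24 hours.

5. Quantify every sugar and acid. Calculate each sugar's conversion as one minus the ratio of remaining to starting concentration, and check that its acid rises correspondingly.

6. Compare the sugars within the partly converted mixture samples. This is the comparison that answers your question. Once everything has been oxidized, the acids will be equally abundant whichever formed first.

Nobody yet knows why the longest chain gains this advantage. Inhibition by the acids is one untested idea. Another is ordinary competition, concealed by imprecise constants and nearly saturated single-sugar reactions. Your mixture curves are valid in either case.

Expect the early product to be richest in the acid of cellotetraose, and choose your stopping time from the measured composition of the mixed reaction.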